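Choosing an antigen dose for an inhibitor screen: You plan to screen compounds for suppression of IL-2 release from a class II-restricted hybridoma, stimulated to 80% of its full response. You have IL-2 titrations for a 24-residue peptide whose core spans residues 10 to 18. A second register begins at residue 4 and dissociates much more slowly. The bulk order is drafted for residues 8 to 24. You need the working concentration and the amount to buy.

Settle the peptide's starting point before calculating either number. The drafted peptide keeps only two residues before the core. That preserves the conserved backbone contacts, but native residues farther out can add severalfold to potency and raise the plateau. A dose taken from the parent curve could therefore badly understimulate the screen, and extra peptide may not restore the maximum.

1. Start at n − 4, where n is the first core residue, P1. Here that means residues 6 to 24, with the whole flank native. Glycines are only a partial substitute.
2. Locate the competing P1. Residue 4 is already excluded, so do not cut further to remove that register's other anchors. Even a competing P1 inside the flank should stay unless removal demonstrably helps or you require a single register. Slow dissociation alone does not establish competition, and measurements on trimmed peptides may understate your own register's stability.
3. Leave the core unchanged. Stronger anchors can improve binding while sharply reducing recognition.
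4. Buy small lots starting at residues 6, 7 and 8, plus a 6-to-24 control with glycines at 6 and 7 to separate length from side-chain effects. Match the parent's C-terminus and terminal chemistry.
5. Titrate all of them with the parent under screening conditions. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).
6. Accept a shortened peptide only if it preserves both EC50 and maximum in repeated experiments. Suspect competition if disrupting the other register improves activity.
7. Use the accepted peptide's own fit. The dose giving 80% of the rise above baseline is 4 × EC50. Multiply that molar concentration by total assay volume and molecular weight, then allow for peptide content and handling losses.

Do not skip the small lots. The four-residue default comes from one allele and mainly one epitope, and some epitopes really do suffer from competition.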